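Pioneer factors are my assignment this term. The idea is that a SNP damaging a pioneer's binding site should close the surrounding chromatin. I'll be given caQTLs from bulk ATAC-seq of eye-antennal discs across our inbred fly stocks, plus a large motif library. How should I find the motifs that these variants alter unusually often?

Above all, I need to test inside each cell population's accessible regions as well as across all peaks. In this disc, pooling catches Grainyhead but misses dozens of motifs that the narrower tests return.

I'll take groups of co-accessible regions from a separate single-cell ATAC atlas. Using only caQTLs and unassociated SNPs inside each group, I'll compare how often Cluster-Buster scores move by more than 3 either way, with Fisher's exact test corrected across all motifs and groups. The additional hits will go on my list as candidates, and I'll require experiments before calling any a pioneer.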